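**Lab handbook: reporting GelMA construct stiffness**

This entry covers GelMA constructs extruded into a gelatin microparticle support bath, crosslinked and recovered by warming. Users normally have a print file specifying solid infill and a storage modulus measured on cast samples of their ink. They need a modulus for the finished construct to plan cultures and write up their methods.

1. **Start from one fifteenth to one twentieth of the cast modulus.** Prints may be softer still. Ordinary dilution and porosity corrections predict only about threefold softening, probably because they miss extensive pores left by melted bath particles, even at solid infill.
2. **Test recovered prints beside same-ink castings.** The starting fraction is rough and thinly supported. Run 8 mm punches on sandpaper-faced parallel plates at 37 °C, 1% strain and 0.1 rad/s.
3. **Print about three independent batches and note the pressure.** Cast replicates conceal printing variability.
4. **Calculate wet mass over freeze-dried mass after a day in culture medium at 37 °C.** Buffered saline can inflate this ratio. Twice the cast value is consistent with severe softening, but concentration-squared scaling will underestimate the loss.
5. **Adopt your measured stiffness ratio.** Verify it whenever the lot, supplier or bath changes, because it may not transfer.
6. **Repeat measurements during culture and report them as bulk values.** Growing cells can soften constructs within a week, and local stiffness may differ.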